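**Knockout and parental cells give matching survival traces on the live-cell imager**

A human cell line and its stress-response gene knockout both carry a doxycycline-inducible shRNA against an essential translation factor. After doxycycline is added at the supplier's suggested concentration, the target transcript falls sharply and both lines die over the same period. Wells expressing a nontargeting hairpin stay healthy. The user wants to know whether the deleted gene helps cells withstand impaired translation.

Titrate doxycycline downward until parental survival is clearly but modestly reduced, then repeat the comparison. Full induction can deplete an essential factor beyond what any stress response can buffer, making unequal lines look identical.

Test both lines at two such concentrations. For each, calculate 1 − (viable cells with targeting hairpin / viable cells with control hairpin) at the same dose and time, and confirm similar knockdown by qRT-PCR. This reasoning comes from worm RNAi and supplies no doxycycline concentration, so establish the range with your own dilution series.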